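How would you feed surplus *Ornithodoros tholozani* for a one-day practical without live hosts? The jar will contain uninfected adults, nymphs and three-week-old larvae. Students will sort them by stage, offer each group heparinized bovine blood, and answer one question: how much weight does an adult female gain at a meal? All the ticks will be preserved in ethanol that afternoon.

Best answer: A mixture of sizes makes me ask whether all can reach the food, since an artificial feeder may exclude the smallest. Your larvae may well stay empty on a membrane, probably being too tiny to attach. Someone rearing them would immerse them in blood overnight.

But hungry larvae matter only if they enter the measurement or have to grow up. Yours contribute nothing to the females' weights, and none is being kept alive.

Use ordinary Parafilm feeders coated with lipids from acaricide-free dog hair. Weigh the females, give groups of five same-stage ticks an hour over 1.5 mL of blood at 37°C, and promptly reweigh the females that fed.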